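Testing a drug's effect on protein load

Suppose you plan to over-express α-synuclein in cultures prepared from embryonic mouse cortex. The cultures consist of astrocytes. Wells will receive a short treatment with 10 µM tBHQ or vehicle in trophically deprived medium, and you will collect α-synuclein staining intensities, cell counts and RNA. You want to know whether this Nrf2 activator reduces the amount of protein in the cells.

The response to an Nrf2 activator depends on which cell receives it. Cultured mouse cortical neurons repress Nrf2 epigenetically. Even when trichostatin A (TSA) has lifted that repression, 10 µM tBHQ produces no detectable fall in their over-expressed α-synuclein, although 250 nM CDDO-TFEA does. A neuronal experiment that ends with tBHQ therefore misses a working pathway.

The cells in this example are astrocytes. They respond without TSA, and 10 µM tBHQ lowers their over-expressed α-synuclein. The ordinary comparison with vehicle is appropriate.

First, divide each culture preparation between tBHQ and vehicle. Keep the expression construct, solvent concentration, medium and exposure time the same, so that the drug is the only intended difference.

Second, use the RNA to measure Srxn1, an Nrf2 target. Its induction shows that the treatment has engaged the pathway. In mixed cultures, an astrocyte signal can be mistaken for a neuronal response, but here the RNA and the protein come from the same cell type.

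Third, stain and image all wells with identical settings. Subtract background and calculate α-synuclein intensity per expressing cell. Examine the cell counts as well, so that losing cells is not mistaken for lowering protein.

Fourth, compare treated and vehicle wells within each preparation, using independent preparations as the replicates. Report the difference with its uncertainty. If you also want to claim that the decrease requires Nrf2, repeat the comparison in Nrf2-knockout astrocytes.

Finally, state the conclusion for astrocytes, since their response does not predict that of neurons. Neither TSA pretreatment nor a replacement activator is needed to answer this question. Proceed with 10 µM tBHQ against vehicle as planned.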